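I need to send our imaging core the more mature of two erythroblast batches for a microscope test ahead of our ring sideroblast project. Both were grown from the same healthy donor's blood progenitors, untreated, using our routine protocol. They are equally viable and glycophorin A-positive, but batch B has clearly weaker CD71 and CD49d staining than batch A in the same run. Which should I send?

The standard reading takes weaker CD71 and CD49d to mean later cells, and its weakness is that heme deficiency with iron loading can lower both in less mature cultures. Such cultures need staging by morphology, checked by rescue. Yours are untreated cells from a healthy donor under routine conditions, so the standard reading holds.

Exclude dead cells and doublets, place one common gate around the erythroid cells low for both markers, and choose the batch with the larger share inside it. From your description, you should send batch B.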